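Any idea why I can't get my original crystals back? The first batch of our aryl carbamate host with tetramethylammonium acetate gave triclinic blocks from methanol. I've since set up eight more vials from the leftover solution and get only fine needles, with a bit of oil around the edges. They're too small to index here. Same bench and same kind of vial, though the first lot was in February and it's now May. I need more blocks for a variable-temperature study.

Your host has probably been decomposing in the leftover solution. Acetate is basic enough to promote methanolysis of an aryl carbamate over three months, particularly one derived from a phenol, and the fragments would explain both needles and oil.

Evaporate a little stock without heating and compare its proton NMR in DMSO-d6 with the original. Look for new aromatic signals and a methyl carbamate singlet around 3.6 to 3.7 ppm. TLC against the original host is quicker still.

Either way, start again with pure host, dry methanol and dry tetramethylammonium acetate at February's ratio, using 10 to 20 mg of host per vial. Seed with a fragment of an original block if you have one, even from the old mount.

If the stock proves intact, suspect absorbed water, since the acetate is very hygroscopic, followed by a warmer bench causing faster evaporation or a different form. Fresh materials address the first, and splitting the vials between the fridge and about 15 to 18 °C tests the second.

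Should needles persist, try diffusing diethyl ether into fresh methanol solution in the cold. Acetonitrile avoids methanolysis, but may give another form. Harvest the blocks promptly and confirm the triclinic cell before starting the temperature series.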